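A sample goes on reacting until something actually stops it. That connects the two methods I read about today. When worms are warmed with detergent and protease to open their cuticles, their RNA can break into pieces, probably because nucleases have time to act before they are destroyed. The yield looks normal throughout.

In plasma put through a long extraction, a delicate drug metabolite can vanish, probably by turning into another familiar metabolite. The radioactive label is still recovered, so nobody is alerted. In each case a later form replaces the original, and the result remains believable.

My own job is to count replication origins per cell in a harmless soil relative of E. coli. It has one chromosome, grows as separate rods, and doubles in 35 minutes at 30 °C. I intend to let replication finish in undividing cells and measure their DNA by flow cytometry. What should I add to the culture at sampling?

My incubation is the equivalent of the warm lysis or the long extraction. If initiation continues into it, two-origin cells will be scored as four, and fours as eights. As with the metabolite, the product lands in a peak I expected anyway, so I'd overcount without noticing. Unlike those workers, I can't hurry, because the forks must reach the end. I need the drug that closes off initiation soonest.

The analogies can't name it, but experience with E. coli favours rifampicin. Chloramphenicol, despite stopping translation almost immediately, can admit further initiations and give counts about a quarter higher, probably because it spares transcription. That isn't seen consistently across labs, and my organism may differ.

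I'll start with rifampicin at 300 µg/ml and cephalexin at 36 µg/ml, added together, checking that cell numbers hold still and sampling until the peaks are discrete and stable. A portion of the same culture will get chloramphenicol at 200 µg/ml with cephalexin, to see whether cells shift upward. If only that portion runs out properly, I'll report its mean as an upper bound on origins.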